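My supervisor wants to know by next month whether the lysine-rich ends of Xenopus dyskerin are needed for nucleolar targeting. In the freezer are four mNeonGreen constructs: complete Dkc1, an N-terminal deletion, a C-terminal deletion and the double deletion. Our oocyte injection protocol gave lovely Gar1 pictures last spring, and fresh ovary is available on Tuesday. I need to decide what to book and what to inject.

I should do this in embryos, so I will book a fertilization. Tagged Dkc1 accumulates in embryonic nucleoli, but in full-grown oocytes it reaches the nucleus without detectably concentrating in them. All four constructs could look equally negative.

Our Gar1 pictures offer no reassurance. Gar1, like Nhp2, gets into preassembled nucleoli, while Nop10 shares dyskerin's difficulty. Presumably the existing cores seldom release their subunits, whereas dividing cells build new ones. The evidence is only qualitative, and a few spare oocytes would let me check the difference.

First I will inject complete Dkc1 into fertilized eggs at 100, 250 and 500 pg, with Gar1 in siblings. Next day, after gastrulation, I will choose the lowest clearly visible dose and calculate the background-corrected ratio of nucleolar to nucleoplasmic fluorescence.

Once that is convincingly above one, the deletions follow. I must check that they spare partner-binding sites and still reach the nucleus. If a tail appears dispensable, I should allow that endogenous protein might be covering for it.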